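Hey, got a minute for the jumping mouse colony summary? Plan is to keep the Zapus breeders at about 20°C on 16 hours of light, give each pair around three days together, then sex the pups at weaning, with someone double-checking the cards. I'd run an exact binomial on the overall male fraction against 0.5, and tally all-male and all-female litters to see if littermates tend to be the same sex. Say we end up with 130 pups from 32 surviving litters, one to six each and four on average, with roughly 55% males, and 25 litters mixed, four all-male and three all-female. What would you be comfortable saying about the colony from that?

I'll start with what the binomial assumes, which is that each pup is an independent draw with the same chance of being male. That suits ordinary litter-bearing mammals, where each pup comes from a separate egg and sperm. It would fail with routine identical siblings, as in nine-banded armadillos, or strong differences in sex ratio between mothers. I know of no reason to expect either in Zapus, and your litter tally gives a rough check.

At 55% male, I'd expect a litter of four to be single-sex about 13% of the time, giving about four of 32 litters. Seven looks a little high until I allow for the spread in size. Singletons are always single-sex, litters of two are about half the time, and litters of three about a quarter. A plausible mix averaging four gives roughly five to seven, so your count is unremarkable. Strong clustering would have left far fewer than 25 mixed litters, and mild clustering would only widen the uncertainty on the overall fraction.

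I also wonder about losses before weaning, since you're counting survivors. Sex-biased deaths could shift the ratio from its value at birth, but that doesn't affect a statement about weaned pups.

For the overall fraction, 71 or 72 males out of 130 is only six or seven above expectation, against a standard deviation of about 5.7. That gives a two-sided p of roughly 0.3 and a 95% interval of about 46–64% male.

I'd be comfortable saying that, under your colony conditions, the sex ratio at weaning is consistent with 1:1, with no evidence that littermates tend to share a sex. I'd report the interval, since a modest skew remains possible, and put the seven single-sex litters beside the expected number from your actual litter sizes, found by summing 0.55 to the power n plus 0.45 to the power n for each litter of n pups.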